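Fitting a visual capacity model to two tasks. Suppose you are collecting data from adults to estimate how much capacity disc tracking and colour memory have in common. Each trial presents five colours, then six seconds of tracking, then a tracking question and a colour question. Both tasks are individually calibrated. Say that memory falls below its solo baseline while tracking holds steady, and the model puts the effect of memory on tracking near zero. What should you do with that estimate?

Likely problem: The estimate may be specific to your trial sequence. Tracking performed during a memory delay often shows no cost, particularly when answered first. Recalibrating will not cure the imbalance.

First look: Examine each observer, since an average can conceal people who track worse.

Remedy: Collect the model's data as follows.

1. Display the colours and the marked tracking targets together for about 1.2 seconds.
2. Hide the colours and target marks, and run the motion.
3. Display both probes at once, and only afterwards ask one question, selected at random.
4. Run single-task blocks with the same displays, gathering about 250 responses per observer for each task, both alone and combined.

Compute each cost as logit(single accuracy) minus logit(dual accuracy), with logit(p) = ln[p/(1−p)]. Both accuracies should fall by around 10 to 20 percentage points.

Interpretation: A simultaneous start might create competition during encoding, so these costs do not establish a common store. Refit the model to the new data, and describe the shared parameter as general interference.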